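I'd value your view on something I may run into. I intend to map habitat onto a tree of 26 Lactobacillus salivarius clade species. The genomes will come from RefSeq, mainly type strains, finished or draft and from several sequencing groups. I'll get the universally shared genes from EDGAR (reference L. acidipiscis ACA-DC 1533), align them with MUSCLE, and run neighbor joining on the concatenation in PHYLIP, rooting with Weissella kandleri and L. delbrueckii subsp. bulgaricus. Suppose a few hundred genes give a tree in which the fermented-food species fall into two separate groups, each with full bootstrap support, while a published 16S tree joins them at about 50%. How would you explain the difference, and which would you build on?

I'd start with how much information each tree has. The 16S gene offers about 1,500 positions, few of which vary among close relatives, and 50% support means that the grouping appears in only half the resampled datasets. That node is essentially unresolved. A few hundred genes give you on the order of a hundred times as many positions, so the two trees aren't really in strong conflict.

Could the mix of finished and draft genomes, from different groups, have created the split? A gene that is missing or unannotated in one genome drops out of the universal set for all of them, so the alignment gets shorter without leaving particular species full of gaps. Short-read drafts mainly lose repeats, such as transposases and rRNA operons, while single-copy housekeeping genes usually assemble well. Occasional base errors or misplaced start codons are tiny beside the differences between species, and would mostly lengthen terminal branches. To manufacture two fully supported groups, the errors would have to be shared by particular species across many genes, and ordinary variation in assembly quality won't do that.

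So I'd put the difference down to the limited resolution of 16S, and build on the core-gene tree. Map habitat onto it with the fermented-food species as two separate lineages. That suggests more than one move into fermented foods, with the ancestral-state reconstruction weighing this against a single origin followed by losses.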